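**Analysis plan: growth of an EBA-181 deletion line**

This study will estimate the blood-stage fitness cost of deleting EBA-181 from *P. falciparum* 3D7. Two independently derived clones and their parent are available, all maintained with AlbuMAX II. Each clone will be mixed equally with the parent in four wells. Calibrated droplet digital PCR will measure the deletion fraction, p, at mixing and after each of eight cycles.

Standard practice would use only the maintenance medium, but a ligand deletion that seems harmless in AlbuMAX can be severely costly in human serum. Because this is uncertain for EBA-181, competitions will run in parallel in 0.5% AlbuMAX II and 10% compatible, non-immune serum, with shared erythrocytes. Every line will first receive two cycles of separate adaptation to each medium. We will calculate each well's cost as the negative slope of ln[p/(1−p)] on cycle, using quantifiable points, report costs by medium, and test the cycle-by-medium interaction.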